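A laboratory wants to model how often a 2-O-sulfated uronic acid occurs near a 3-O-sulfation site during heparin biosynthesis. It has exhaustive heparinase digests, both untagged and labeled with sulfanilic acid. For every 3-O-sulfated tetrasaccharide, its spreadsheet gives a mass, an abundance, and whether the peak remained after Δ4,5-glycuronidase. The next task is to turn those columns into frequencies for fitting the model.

These fragments arise when heparinase cuts by elimination, leaving an unsaturated terminal uronic acid that keeps whatever its 2-position carried. Mass counts a fragment's sulfates without locating them.

Glycuronidase removes that residue only if the 2-position is free and the enzyme accepts the surrounding sugars. Survival therefore has two possible causes. The second is common among 3-O-sulfated tetrasaccharides, probably in part because the enzyme favors a 6-O-sulfated neighbor. Counting survivors would inflate the model's input.

What is needed is a reaction that reports the sulfate itself, which Δ4,5 2-O-sulfatase supplies. Keep the untagged digest aside. Dilute 100 µL of labeled digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and give it 20 milliunits of sulfatase alone for 24 hours at room temperature. Run an untreated portion and, preferably, a known 2-O-sulfated tetrasaccharide.

Replacing sulfate with hydroxyl removes 79.96 Da, so m/z falls by 79.96/z once ion-pairing adducts are accounted for. Follow the LC-MS run at 265 nm and require a retention change, since sulfate shed in the source leaves retention unaltered. The product may already exist in the digest, so balance losses against gains, ideally in fractions with differing isomer ratios. Incomplete conversion may mean coelution, while no change suggests a free 2-OH.

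The sulfate also sits near the absorbing double bond, which offers a second readout. In untagged compounds, it moves the maximum near 232 nm down about 2 nm. Measure diode-array spectra beside references of both kinds under identical conditions.

Accept assignments where the two readouts agree, and leave the rest tentative. Separate glycuronidase cleavage supports a free 2-OH, but a desulfated product need not be cleavable. Divide the confirmed 2-O-sulfated abundance by the total for these tetrasaccharides, and refit with tentative peaks counted each way. This frequency covers only the unsaturated terminal position. Structural confirmation in this area is limited, so verify influential new assignments with standards or NMR.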